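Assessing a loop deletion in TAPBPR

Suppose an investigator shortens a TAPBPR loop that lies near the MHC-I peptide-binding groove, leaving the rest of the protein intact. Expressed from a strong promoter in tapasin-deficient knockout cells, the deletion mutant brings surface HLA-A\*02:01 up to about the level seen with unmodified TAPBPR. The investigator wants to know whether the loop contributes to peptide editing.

This result leaves the question open. Natively anchored TAPBPR remains largely inside the cell, where it appears to support partly folded MHC-I through a forgiving interaction. The TN6 mutant, which fails to bind mature MHC-I, also rescues under these conditions.

To make the assay informative, replace the transmembrane domain and tail with the HLA-G transmembrane domain. The protein then reaches the plasma membrane, and rescue becomes a useful proxy for editing.

Prepare wild type, TN6 and the deletion with both anchors. For each anchor, express HLA-A2 fluorescence as (mutant − empty vector)/(wild type − empty vector). Inspect TN6 first: its score should drop from high to approximately zero when the anchor changes. This check is necessary because the pattern has been established only for overexpression in one cell line with this allotype.

If the control passes, a similar drop for the deletion suggests impaired engagement of folded MHC-I. Check total and surface TAPBPR for expression or trafficking faults, then test editing directly by measuring fluorescent peptide loading with the purified ectodomain.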